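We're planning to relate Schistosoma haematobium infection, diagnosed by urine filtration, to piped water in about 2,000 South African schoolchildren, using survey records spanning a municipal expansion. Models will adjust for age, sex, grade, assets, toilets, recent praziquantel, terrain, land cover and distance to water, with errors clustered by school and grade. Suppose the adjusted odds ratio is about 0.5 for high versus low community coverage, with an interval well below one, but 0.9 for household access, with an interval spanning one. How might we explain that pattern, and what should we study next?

I start with what the parasite needs. An egg must reach fresh water, its larva must find a snail within hours, and the cercariae released weeks later must quickly find skin. A household tap barely interrupts this if the child still swims with friends. Widespread taps reduce both contamination and contact at shared sites.

Could served communities simply be different? They could, but erasing an odds ratio of 0.5 would take an unmeasured factor associated roughly two- to threefold with both coverage and infection, beyond assets, toilets, terrain and distance to water. Some inflation is plausible, but I doubt it explains everything.

I also wonder about timing. Adult worms live for years, so today's eggs may reflect exposure before the pipes arrived. That would mostly dilute the association, and the historical records allow a check using earlier coverage.

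I would read the pattern as shared protection through reduced local transmission, with any extra household benefit small or unresolved. Next I would treat children with praziquantel, confirm clearance and follow reinfection as the network expands, comparing newly served with still unserved communities. Measuring water contact, supply reliability and snail infection alongside would test the mechanism.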